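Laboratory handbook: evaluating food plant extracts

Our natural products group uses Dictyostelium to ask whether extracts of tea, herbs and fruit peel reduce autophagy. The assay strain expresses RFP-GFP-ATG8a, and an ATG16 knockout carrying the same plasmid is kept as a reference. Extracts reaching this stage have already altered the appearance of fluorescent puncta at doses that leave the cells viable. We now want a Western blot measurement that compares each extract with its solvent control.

The band to look for is RFP-GFP, near 54 kDa. The fluorophores can stay connected after ATG8a is removed, and free GFP may never be detectable. Reading only 27 kDa would then make active and inactive extracts look identical.

1. Prepare extract-treated, solvent-only and knockout cultures. Give each 100 mM NH4Cl twice, for two hours each time, and keep parallel cultures without it. Slowing lysosomal digestion lets the product build up.

2. Predict fragment masses from the plasmid, counting the linkers, and retain the membrane from 20 to 100 kDa. Cutting it into narrow strips could discard the product.

3. Probe for GFP, RFP and, where possible, ATG8a. The intact reporter, around 70 kDa, should bind all three antibodies. The connected fluorophores should bind only the first two, which identifies them more securely than size does.

4. Check that the 54 kDa band is weaker in the knockout. This establishes its dependence on autophagy. Some signal may remain because these cells still make a few autolysosomes.

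5. Subtract background from both anti-GFP bands and calculate RFP-GFP / (RFP-GFP + intact reporter). Compare each extract with solvent under the same NH4Cl schedule, since the value is only a relative index. A lower value suggests reduced autophagic cleavage.

6. Examine 27 kDa in every lane. The expected pattern rests on one construct under one treatment, and an extract could change it. Add free GFP to the numerator and denominator only when it is visible and controls treated with that extract show that it needs autophagy. An empty position is no reason to reject the blot.

7. Image live cells under matching conditions and calculate red-only puncta / (red-only + yellow puncta). Red-only puncta mark autolysosomes, so this provides a second measure. Expect it to agree with the blot in direction, although the size of the change may differ.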